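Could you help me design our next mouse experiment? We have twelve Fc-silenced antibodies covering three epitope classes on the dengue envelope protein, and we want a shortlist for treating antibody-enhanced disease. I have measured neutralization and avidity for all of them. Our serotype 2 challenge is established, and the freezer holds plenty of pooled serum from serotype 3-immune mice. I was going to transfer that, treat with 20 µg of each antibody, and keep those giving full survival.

Mice and humans make different antibody repertoires against dengue, and treatment appears to work partly by outcompeting whichever antibodies are enhancing infection. Your mouse pool could therefore make you discard candidates that would protect against human serum. Changing the serum matters more than anything else below.

1. Obtain convalescent sera from people with a primary serotype 1, 3, or 4 infection. Aim for several donors, and keep their sera separate.
2. Titrate each on FcγRIIA-bearing K562 cells to locate its peak enhancing dilution.
3. Incubate virus with that dilution for 30–45 minutes. Add candidate in twofold dilutions from 2,000 ng/mL, wait a similar time, and add cells. Read infection by flow cytometry at 48 hours.
4. Calculate relative infection: percent infected with serum plus candidate ÷ percent infected with serum alone. A value under about 0.5 at 1,000 ng/mL suggests protection against that serum. Favor this over neutralization and avidity, which are useful mainly within an epitope class.
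5. Pilot every serum in mice, since doses do not carry over. You may need several times your usual mouse-serum volume.
6. Transfer serum one day before sublethal challenge, and treat one day after challenge. For each donor, include all twelve candidates, a nonbinding Fc-silenced antibody, and a known protector. Add a group receiving nonimmune human serum.
7. Confirm that the nonimmune and known-protector groups survive, and that enhanced mice given the nonbinder reach humane endpoints.
8. Eliminate on human-serum survival, ideally from two or more donors. Save your mouse pool for ranking the finalists. A lethal virus-only arm can confirm activity but will separate candidates poorly.

The evidence here is slim, especially for the cutoff, so never reject on culture data alone. Plot relative infection against survival for each donor, and move the cutoff if they disagree. Human serum may also simply be the gentler test. Neither model has been checked against clinical outcomes, and passive transfer resembles infant disease more than secondary infection.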